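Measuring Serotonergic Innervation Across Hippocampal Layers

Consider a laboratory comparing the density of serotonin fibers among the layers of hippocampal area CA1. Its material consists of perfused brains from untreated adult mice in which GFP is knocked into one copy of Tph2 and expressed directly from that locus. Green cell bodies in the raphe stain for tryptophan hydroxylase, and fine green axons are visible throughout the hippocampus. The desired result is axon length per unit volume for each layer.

The origin of a label determines how it can be read. When GFP comes from an injected Cre-dependent virus, non-serotonergic neurons also take up the vector and may express it without Cre. Axon identity must then be confirmed in each target. Here, GFP is controlled by the native gene for the enzyme that begins neuronal serotonin synthesis. No viral vector or Cre switch is involved, so the usual measurement of GFP fibers is appropriate.

1. Cut serial sections of uniform thickness through the hippocampus. Choose a random starting section and sample at regular intervals, so that the whole structure is represented.
2. Immunostain for GFP to bring out the thinnest axons, and add a nuclear counterstain. Process all brains together, and check that labeling extends through the depth to be imaged.
3. Outline the layers using the counterstain and an atlas. Keep the GFP channel hidden so that fiber density does not influence the boundaries.
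4. Place sampling fields systematically within each layer. Acquire confocal stacks with a high-aperture objective and constant settings, avoiding the damaged cut surfaces.
5. Trace all GFP axons in three dimensions. If tracing is automated, compare a few stacks with manual tracings to catch broken or merged fibers.
6. For each layer in each mouse, divide the summed axon length by the summed volume sampled. Handle tissue shrinkage in the same way throughout.
7. Compare layers within animals, treating the mouse as the unit of replication, because fields from one brain are not independent.

Report the values as serotonergic axon length density, and state the genotype. Because the reporter labels serotonin neurons throughout the raphe, the result describes their combined input and does not assign fibers to a particular nucleus.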